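A food microbiologist would naturally assume that a Listeria isolate giving the PCR bands of serotype 1/2b is 1/2b. For common clones that usually holds. Among less familiar strains, however, other serotypes give those bands through gene gain or loss, and the 1/2b tally swells. A signature is only known to be exclusive within the range surveyed.

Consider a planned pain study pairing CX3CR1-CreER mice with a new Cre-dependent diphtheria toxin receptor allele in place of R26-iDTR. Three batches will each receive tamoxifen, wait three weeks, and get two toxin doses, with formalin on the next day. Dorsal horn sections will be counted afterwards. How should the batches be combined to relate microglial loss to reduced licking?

CX3CR1 expression is the signature here, and calling every killed cell a microglial cell resembles calling every matching isolate 1/2b. No genes need move in this case, because other cells already express the marker. With R26-iDTR, dorsal root ganglion macrophages die even after three weeks, and their loss can also lessen pain. The driver is unchanged, so the new allele probably shares the problem. If the two losses track each other, a pooled regression would assign both effects to microglia.

An isolate can be retyped afterwards, but a confounded behavioural score cannot be repaired, so the analysis depends on rescheduling. Aim for day 3 after the last dose, when R26-iDTR mice have regained their ganglion macrophages but few spinal microglia. Confirm that window for the new allele by sampling before toxin and on days 2, 3 and 4.

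Then stain cord, lumbar ganglia and paw skin from every tested batch. Agreement on a reduced second phase and a spared first does not establish what was ablated. Combine batches, keeping batch as a factor, only when ganglion and skin densities are near control values and spinal density remains low.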